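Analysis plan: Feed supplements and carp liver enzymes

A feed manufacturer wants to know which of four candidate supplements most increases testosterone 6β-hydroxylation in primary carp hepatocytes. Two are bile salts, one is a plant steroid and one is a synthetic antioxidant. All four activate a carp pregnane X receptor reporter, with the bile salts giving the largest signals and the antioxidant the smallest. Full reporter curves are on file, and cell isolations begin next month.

A report naming the bile salts as the strongest inducers could have the order backwards. Reporter maxima can misrank enzyme induction in zebrafish hepatocytes, possibly because liver cells metabolize steroids and bile salts. That explanation is untested and the pattern may differ in carp, so we will measure the order directly.

1. All four supplements will go forward. Reporter curves will guide the dose ranges, which will extend toward a plateau as far as solubility and viability permit.

2. A pilot time course around 48 hours will establish whether carp activity is inducible, since basal activity does not guarantee this.

3. For each preparation, including its vehicle wells, we will fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with concentration C, half-maximal concentration EC50 and slope n.

4. Hepatocyte maxima will determine the ranking. Agreement with the reporter will be assessed separately for EC50 and maximum.

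5. Strong reporter agonists that induce weakly will be retested with regular replenishment. A restored response would support depletion.

6. A second substrate will show whether the order depends on the readout. Conclusions will cover cultured carp cells only.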